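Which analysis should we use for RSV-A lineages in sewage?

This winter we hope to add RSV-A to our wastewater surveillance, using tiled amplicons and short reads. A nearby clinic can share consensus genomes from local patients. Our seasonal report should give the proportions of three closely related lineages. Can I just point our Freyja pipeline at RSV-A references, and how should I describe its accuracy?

Wastewater contains individual genomes, whereas a barcode represents only a lineage's root. In SARS-CoV-2, barcode fits misallocate abundance among neighbors, and WEPP reduces the error by selecting, pruning and refitting haplotypes from a mutation-annotated tree. WEPP is accurate on simulated RSV-A too, and might beat barcodes for your lineages.

To find out, take the clinic's genomes and withhold them from an otherwise complete, current, lineage-labeled tree. Keep all three lineages represented, since neither tool finds an absent one. Simulate known mixtures from the withheld genomes at your usual depth and read quality. Run plain Freyja, Freyja with pruning below 0.5% and refitting, and WEPP summed by lineage. Compare abundance errors, missed lineages and false calls.

Afterward, you could safely write, "We chose our method by its accuracy on simulated mixtures of local RSV-A genomes," and give your figures. Writing "WEPP is five times more accurate for RSV-A sewage" would go too far, as that number belongs to short-read SARS-CoV-2 mixtures.

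Choose the simplest accurate option. If that is plain Freyja, keep your pipeline.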